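Reading hastily, I'd assume that a child who calls a steeply falling tone "rising" can't detect its movement. But listeners also answer by how high a sound is overall, and steep falls can begin very high. An odd-one-out task, with rises and falls covering the same pitch range, largely removes the bias.

My reading on protein trees has the same shape. Slowly evolving sequences can form a convincing group without being relatives, probably because the faster ones are drawn together elsewhere. Height leaks into a judgement of direction, and rate may leak into a judgement of ancestry.

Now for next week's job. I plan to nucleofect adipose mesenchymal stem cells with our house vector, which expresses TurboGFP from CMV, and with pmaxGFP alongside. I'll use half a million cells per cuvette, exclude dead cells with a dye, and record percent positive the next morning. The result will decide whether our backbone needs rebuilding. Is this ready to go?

What could leak into my number? It counts cells above a cutoff, and any unrelated boost to signal pushes more cases over a cutoff. Backbone performance is my glide direction, or my ancestry. The reporter's brightness is my pitch height, or my evolutionary rate, and it differs between arms. The analogies can't tell me which arm gains, but the kit's protein is known to give brighter cells. I could spend a month fixing a backbone that has nothing wrong with it.

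So I need one more construct. Swapping pmaxGFP's reporter for TurboGFP lowers the positive fraction along with intensity, closely related though they are. Loss of stable aggregates may be why. I'll clone our insert, start context included, into the kit backbone, and run all three at equal molar amounts on separate days, with a nonfluorescent plasmid for gating. New construct against pmaxGFP will measure the reporter effect. Only if ours trails the new construct will I start testing its promoter and intron.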